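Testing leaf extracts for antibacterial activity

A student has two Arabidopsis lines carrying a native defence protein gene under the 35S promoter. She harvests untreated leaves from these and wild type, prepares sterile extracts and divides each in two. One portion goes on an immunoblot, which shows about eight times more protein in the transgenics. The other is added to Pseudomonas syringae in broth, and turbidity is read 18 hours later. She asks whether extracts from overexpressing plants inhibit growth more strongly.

A hasty assessment would wrongly reject her blot because it describes healthy leaves while the experiment involves bacteria. That objection applies when living leaves are infected. There, 35S output can decrease, remain constant or increase within about a day, and induction of the native gene can cancel a transcript advantage. Laboratories obtain differing results for reasons still unknown, so such experiments need their own comparison of infected transgenic and infected wild-type tissue whenever the phenotype is scored.

Here, the leaves were extracted before meeting any bacteria. The broth contains no living plant cells whose gene expression could respond, and the blot describes the very material being tested.

She should therefore proceed as usual. She confirms that the blot is evenly loaded and unsaturated, adds equal amounts of total extract protein to the cultures, and includes buffer-only cultures and bacteria-free blanks. She then compares blank-corrected turbidity for each line with wild type, treating extracts from separate plants as replicates. Her existing measurement supports calling the source plants overexpressors, and no infected-leaf series is needed.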